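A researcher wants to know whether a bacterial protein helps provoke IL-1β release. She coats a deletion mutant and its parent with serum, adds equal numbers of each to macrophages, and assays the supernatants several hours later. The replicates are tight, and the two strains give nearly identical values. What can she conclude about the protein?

Let N be the bacteria added and u the fraction ingested, so that intracellular load is L = uN. As a simple model, write release as R = f(L) + E, where f is the response to ingested bacteria and E comes from those outside.

She fixed N, but the deletion can change u, particularly after serum opsonization. If f(L) = aL and E is negligible, then R = auN. Doubling u while halving a leaves R unchanged, however many replicates she runs.

She therefore needs u. Allow 30 minutes of ingestion, kill external bacteria with an hour of antibiotics effective against both strains, wash, lyse, and plate. Recovered colony-forming units divided by those added estimates u.

Opsonization can also alter f, even suppressing release, so measure u and R for both strains with and without it.

Finally, E may dominate and f may curve, so R/L need not equal a. Either titrate inocula to compare R at equal L, or drive L toward zero in both strains with a verified uptake block and see whether R falls. Only such evidence can tie her result to uptake. Until then, the protein's contribution is unresolved.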